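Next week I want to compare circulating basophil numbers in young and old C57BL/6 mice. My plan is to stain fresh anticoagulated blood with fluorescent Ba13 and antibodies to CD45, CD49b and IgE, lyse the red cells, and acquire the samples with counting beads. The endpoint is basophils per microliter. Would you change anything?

Gate consistently on single CD45-low cells positive for CD49b, IgE and Ba13, using a fluorescence-minus-one control. Divide basophil events by bead events, multiply by beads added, and divide by blood volume.

Ba13 becomes a concern when stimulating lung digests, where 1 µg/mL can fail to release cytokines that MAR-1 induces. That result varies between labs, so check both against isotypes if you ever set up that assay. You are only labeling undigested blood, and cytokine release has no bearing on your count. Keep Ba13 in the panel.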